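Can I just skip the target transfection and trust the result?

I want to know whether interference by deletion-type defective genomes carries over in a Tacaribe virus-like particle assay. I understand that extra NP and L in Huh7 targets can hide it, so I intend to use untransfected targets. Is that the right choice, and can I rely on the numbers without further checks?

Best answer: Yes, it is the right choice. Untransfected targets show inhibition that largely vanishes with 15 ng NP and 55 ng L per well of a 96-well plate, using transfer at 72 hours and reading 72 hours later. You do need a signal check, because omitting helpers costs a lot of brightness.

Apply supernatant made without defective genomes at full strength, 1:3, 1:10 and 1:30. Rinse after uptake and measure a few extra wells right then, which tells you how much nanoluciferase simply came along. Include supernatant from L-free producers as your baseline. A usable endpoint is well above both and drops as you dilute.

If yours isn't usable, a reasonable experiment is to match the producers' helper dose per unit area and titrate to the lowest readable level. Believe a negative there only if the signal follows dilution and a proven inhibitory genome still suppresses it.

Put those controls on your first plate, keep a helper-supplied set beside it, and draw your conclusion from the untransfected cells once they pass.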